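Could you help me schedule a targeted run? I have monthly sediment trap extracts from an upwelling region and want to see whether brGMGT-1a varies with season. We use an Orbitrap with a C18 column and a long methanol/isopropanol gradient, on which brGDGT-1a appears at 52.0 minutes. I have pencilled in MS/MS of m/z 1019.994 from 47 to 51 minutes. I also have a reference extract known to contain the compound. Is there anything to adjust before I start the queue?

Move that window, because it probably closes before your compound arrives. Early elution on C18 holds for bridged isoprenoid tetraethers but cannot be carried over to branched ones. Your best starting guess is a pair of peaks near 52.4 and 52.7 minutes, on or just beyond the brGDGT-1a tail. That spacing is known from only one method, so inject your reference first and fragment m/z 1019.994 throughout the run. Keep candidates that resist losing a whole alkyl chain, since brGDGT-1b shares their mass but loses one readily. Then schedule around both confirmed peaks.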